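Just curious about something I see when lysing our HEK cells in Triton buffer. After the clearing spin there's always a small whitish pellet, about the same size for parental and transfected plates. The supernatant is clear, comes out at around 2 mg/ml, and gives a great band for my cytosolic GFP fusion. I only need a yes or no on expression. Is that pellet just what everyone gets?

Yes, that's the normal pellet. Triton dissolves cell membranes but leaves behind nuclei and some cytoskeleton, which spin down as a small whitish pellet whether or not the cells were transfected.

A clear supernatant at 2 mg/ml with a strong band for your fusion answers your expression question, so discard the pellet and carry on as you are.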